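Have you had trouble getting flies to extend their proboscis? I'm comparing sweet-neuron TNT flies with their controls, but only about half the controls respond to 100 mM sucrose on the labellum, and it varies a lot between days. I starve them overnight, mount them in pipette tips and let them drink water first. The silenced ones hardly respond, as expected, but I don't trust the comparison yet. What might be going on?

A 50% response in controls most likely means that they aren't hungry enough. Overnight starvation is often marginal for well-fed flies, and 100 mM sucrose is moderate enough that hunger strongly affects the result. I'd work through these in order.

1. Standardize starvation. Try 24 hours on wet tissue at 25°C, using females three to seven days old from uncrowded bottles, put on fresh food the day before. Test at the same time each day. A pilot comparing 18, 24 and 36 hours will show which gives around 80% responding without weak or dying flies.

2. Make mounting gentler. CO2, prolonged chilling and a tight tip can all suppress extension. Aspirate flies in without anesthesia, check that the proboscis moves freely, and allow 30 to 60 minutes of recovery in a humid box. If tips remain troublesome, glue the flies by their backs to a slide.

3. Tighten up stimulation. Touch the labellum briefly with fresh sucrose without letting the fly drink, since ingestion reduces later responses. Give three trials about a minute apart, offering water between them, and count only full extensions. Keep your initial water step, because thirst produces false positives.

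The quickest diagnostic is to finish each fly with 500 mM or 1 M sucrose. If most controls that ignored 100 mM now extend, hunger is the likely problem. If they still fail, suspect mounting or poor condition. If only one control genotype is weak, consider genetic background.

For the real comparison, test driver-only and UAS-only controls, ideally with an inactive TNT control, alongside the silenced flies and score blind. Take the normal response from the driver-only and UAS-only flies, because inactive TNT can itself weaken some behaviors. Comparing it with those two will show whether it does here. Aim for about 30 flies per genotype over at least three days, using 10, 100 and 500 mM in ascending order and treating the fly as the replicate. Don't exclude flies for failing the high sucrose test, because that would discard your phenotype. Your silencing result is plausible, and stronger controls should make it convincing.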